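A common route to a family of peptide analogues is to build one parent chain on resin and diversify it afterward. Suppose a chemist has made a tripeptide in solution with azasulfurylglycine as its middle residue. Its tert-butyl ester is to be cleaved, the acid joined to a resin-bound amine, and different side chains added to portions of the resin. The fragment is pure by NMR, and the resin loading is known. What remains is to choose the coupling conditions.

Before freeing the acid, protect the sulfonyl-bound hydrazide nitrogen with Fmoc, using Fmoc-OSu and sodium carbonate. Use Alloc on the N-terminus, since it survives the later steps. If that hydrazide nitrogen carries hydrogen during activation, the fragment can break and deliver only its first residue to the resin. Most chains may then lack two residues, although the evidence comes from one peptide family. Couple the protected acid with diisopropylcarbodiimide and HOBt, cap, remove Fmoc with piperidine, and alkylate. Confirm intact coupling by LC-MS, because shortened chains also give a negative Kaiser test.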